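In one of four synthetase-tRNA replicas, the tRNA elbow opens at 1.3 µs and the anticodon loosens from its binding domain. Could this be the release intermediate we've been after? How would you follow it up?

It could be, but one event in four replicas is only a candidate, and I'd first suspect lost tRNA tertiary contacts caused by the ions, force field or water model. The elbow is sensitive to magnesium and missing modifications, and release needn't involve opening it. OPC water can also disrupt intricate RNA folds and loosen a protein-RNA interface on this timescale, though whether it does so with tRNA is uncertain.

Start with the order of events. Track the G19 to C56 and G18 to U55 pairs (standard numbering), 2′-OH tertiary contacts, the interarm angle, anticodon contacts and nearby ions, and check the distance to periodic images. Hinging with the core intact is encouraging, whereas ion loss followed by spreading base pair breakage suggests unfolding. Also check that you're modelling the product state, since release is harder to argue with uncharged tRNA.

Next, extend that replica and launch about ten 200 to 500 ns runs with fresh velocities from each of three snapshots: before, during and after opening. An intermediate should persist as a recognisable state, sometimes rebinding or moving further towards release. Run free tRNA under identical conditions too, because similar opening there would point away from an enzyme-driven step. If you used OPC, compare with ff14SB/OL3 in SPC/E, running matched replicas from the intact complex well past 1.3 µs. Repeated opening only in OPC would suggest a model artefact.

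If it holds up, compare charged and uncharged complexes using weighted ensemble or umbrella sampling, as full release is probably beyond plain MD. The strongest test would be to mutate a contact unique to the new state and measure the tRNA off-rate.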